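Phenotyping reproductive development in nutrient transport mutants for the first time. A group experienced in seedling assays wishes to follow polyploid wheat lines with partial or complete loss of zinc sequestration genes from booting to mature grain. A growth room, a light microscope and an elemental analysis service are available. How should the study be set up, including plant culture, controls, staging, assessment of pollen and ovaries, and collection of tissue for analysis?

Settle zinc supply first. Wheat lacking all MTP1 copies can be male and female sterile in ordinary compost because surplus zinc reaches the flowers, so you need a low zinc set to get grain. Pilot this, as other genes and cultivars may differ. Compare genotypes at matched developmental stages, with seed set as the main measure, and practise on wild type first.

1. Grow complete knockouts, partial mutants and wild-type siblings, ideally with two independent alleles. Randomise eight genotyped plants of each per treatment, plus separate plants for destructive sampling. Screen at least 30 seeds per MTP1 knockout needed from segregating stocks.
2. Grow one set in 2 litre pots of uniformly fertilised compost. For the other, wash seedling roots clean, transplant into 1:1 sand and perlite, and give an otherwise complete feed with only 0.005 µM ZnSO₄ (pH 5.8) three times weekly until maturity. Use 16-hour days, 20/15°C and 300 to 500 µmol/m²/s. Vernalise winter types for six to eight weeks, and avoid drought and zinc-containing fungicides such as mancozeb.
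3. Tag main ears and record booting, heading and anthesis. Meiosis occurs around early booting, so start watching at flag leaf emergence.
4. Collect anthers from central spikelets just before shedding. Score 200 to 300 grains per plant with iodine, remembering that staining doesn't prove function. Alexander's stain alone can colour dead, partly filled pollen red.
5. Examine ovary size and stigmas, and bag intact ears to count grains in the two basal florets of each spikelet. If set is poor, reciprocal crosses with wild type separate male from female defects.
6. Collect flag leaves, nodes, anthers, carpels and grain at anthesis, 14 days later and maturity, as available, using clean ceramic tools. Dry at 60°C and submit with blanks and reference flour.

Ask the service for its minimum mass first, as anthers need pooling. Report zinc per grain as well as concentration, because poor seed set can concentrate it.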